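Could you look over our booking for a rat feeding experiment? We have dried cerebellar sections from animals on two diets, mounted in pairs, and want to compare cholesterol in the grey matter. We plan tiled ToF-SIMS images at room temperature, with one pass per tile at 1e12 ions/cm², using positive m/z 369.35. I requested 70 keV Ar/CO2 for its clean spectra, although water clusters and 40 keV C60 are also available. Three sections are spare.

Your target is cerebellar grey matter, where Ar/CO2 shows very little cholesterol. Both diets could look nearly blank. Low fragmentation does not ensure high counts, because each impact must also eject and ionise material. Even the harsher 40 keV C60 should give more m/z 369, although its grey-matter performance varies between laboratories.

Change the booking to water clusters, which enhance ionisation. Size them with n = energy/(target energy per mass × constituent mass). At 70,000 eV, 0.20 eV/u and 18 u, you need roughly 20,000 molecules.

Before running the pairs, scan untouched spare tissue with water and C60 at the same dose. Average counts/(dose × area) over about five grey-matter and five white-matter regions. These rankings have had little replication, and either beam could lead on your instrument.

Look for cholesterol across the whole section, and check the white-to-grey ratio against independently measured concentrations. Since you are comparing abundance, keep water if its signal is adequate, as it appears less affected by the surrounding matrix.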